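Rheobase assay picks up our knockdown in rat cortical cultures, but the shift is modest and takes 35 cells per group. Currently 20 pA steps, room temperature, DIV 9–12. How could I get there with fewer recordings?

I'd start with finer steps and a narrower, possibly later, age window. Rheobase at this age may be only 40 to 100 pA, so 20 pA steps are coarse, and maturation between DIV 9 and 12 adds considerable spread.

- Bracket threshold with your current steps, then use 2 to 5 pA increments of 500 ms and average three runs. A slow ramp, around 100 pA/s, is quicker but can miss effects of rapidly inactivating channels.
- Record within one or two days, with controls interleaved. Going later gives knockdown longer and may enlarge the shift if the affected current is still developing. That's uncertain for your cells and target, so pilot both groups at about DIV 10, 14 and 18, then fix a window where control resting potential, input resistance and firing have levelled off.
- Hold cells at a common potential, such as −70 mV, unless the knockdown acts through resting potential. Measure at a fixed time after break-in.
- Block synaptic input with 10 µM NBQX, 50 µM APV and 10 µM gabazine.
- Select pyramidal cells with similar reporter brightness, and include capacitance and culture preparation in the analysis. Don't adjust for input resistance, which may carry your effect.

Cutting the standard deviation by 30% would halve the cells needed, as would a 40% larger shift, though you still want at least three preparations. Check your existing data first to see how much age and capacitance explain. If the gain is small, try spike counts across a full current series, or measure the affected current in voltage clamp. Warming won't reliably enlarge the shift.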